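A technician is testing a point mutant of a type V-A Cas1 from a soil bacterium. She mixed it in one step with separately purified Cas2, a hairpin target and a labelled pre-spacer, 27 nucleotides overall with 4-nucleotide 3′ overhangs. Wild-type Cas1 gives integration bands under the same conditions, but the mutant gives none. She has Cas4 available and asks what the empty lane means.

A hasty diagnosis would blame the one-step mixing and miss a real defect. Mixing matters when long overhangs need trimming, because separately purified type V-A Cas1 can inhibit Cas4, which must then act first. Her pre-spacer already has the dimensions the integrase accepts, so band formation depends only on Cas1 and Cas2, as the wild-type lane confirms. Cas4 pretreatment has nothing to fix. She should keep the one-step assay, repeat it with matched amounts of soluble protein, and report that the mutant shows no detectable integration under these conditions.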